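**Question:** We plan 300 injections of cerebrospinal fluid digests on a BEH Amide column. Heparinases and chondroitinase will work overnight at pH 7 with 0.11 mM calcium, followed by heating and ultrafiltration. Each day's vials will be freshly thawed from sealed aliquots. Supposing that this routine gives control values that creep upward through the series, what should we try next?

**Best answer:** Most people would blame evaporation, but fresh vials each day rule out a cumulative loss of solvent. What does persist from day to day is the column, and it receives everything your cleanup misses. A trace ingredient that is harmless once may alter a reused part over many exposures.

Your free calcium survives heating and passes the filter. It is the presumed culprit in one laboratory's report that BEH Amide separation decays quickly with these digests. As isomers merge, you would integrate a neighbour along with your analyte and read too high.

Try a fresh column, and bring every finished digest to 2.5 mM EDTA, including blanks and calibrators. Better still, do so from the outset. Heat takes care of the enzymes, but the EDTA is there for the column. Don't add it before digestion, when the enzymes need their calcium. Then heat for 10 minutes at 95 °C, spin, and use a 30 kDa regenerated cellulose filter, as polyethersulfone and polypropylene plates can leach polymers. If this is working, the control's peak widths and isomer resolution should stay level.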